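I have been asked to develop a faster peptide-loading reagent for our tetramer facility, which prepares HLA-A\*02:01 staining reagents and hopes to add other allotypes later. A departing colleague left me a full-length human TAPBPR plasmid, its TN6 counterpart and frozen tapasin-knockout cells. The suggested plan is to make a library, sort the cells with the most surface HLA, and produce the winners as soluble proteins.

What would that sort actually select? My reagent has to act on folded MHC-I, but native TAPBPR sits mostly in the ER and Golgi, where it also meets partly folded molecules. TN6 loses binding to the folded form and still rescues in this format, probably by chaperoning the nascent one. I could collect plenty of bright cells carrying useless editors.

So my main decision is the anchor. I will put the luminal domain on the HLA-G transmembrane domain, allowing it to reach the surface. The native version stays as a chaperoning comparison, with empty vector as its baseline and perhaps a core-disrupting mutant as an inactive control.

Before making libraries, I will run wild type and TN6 in both backbones and compute (mutant − vector)/(wild type − vector). I expect native TN6 to score high and chimeric TN6 near zero. If the latter rescues, I cannot read brightness as editing. This contrast rests on overexpression in one cell line, so I need to see it in ours.

I also need total and surface TAPBPR staining. An active enzyme might fail to rescue if it piles up inside and holds MHC-I back.

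Then I can mutagenize the interface in the chimera, paying attention to residues near the MHC-I α2 helix, and sort for high surface HLA. With a parallel native library, I can favor tolerant positions and substitutions that enrich more strongly in the chimera.

Hits get purified as ectodomains. I will follow fluorescent peptide loading by polarization, choosing a moderately stable placeholder with little spontaneous exchange. Each TAPBPR concentration gets a single-exponential fit, and I will compare slopes of apparent rate against concentration. Then I will combine the best substitutions and retest.

Every additional allotype will need fresh controls. For HLA-A\*01:01, I should not expect even the wild-type chimera to rescue.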